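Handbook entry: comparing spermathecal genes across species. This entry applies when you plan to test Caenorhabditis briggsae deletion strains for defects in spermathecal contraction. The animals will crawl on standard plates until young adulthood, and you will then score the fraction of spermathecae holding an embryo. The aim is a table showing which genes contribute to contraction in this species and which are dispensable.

Most people would score every strain and examine only those with extra embryos. That finds strong retention, but it cannot fill the "dispensable" column. In C. elegans, gpb-2 RNAi leaves occupancy looking normal in crawling animals, yet about half of transits fail once they are immobilized. Some C. briggsae mutants might behave similarly.

1. Score each strain beside its parent, and advance those with raised occupancy. Measure your own baseline, since the C. elegans values (about 20% for empty vector and about 100% for plc-1 RNAi) may not carry over.

2. Mount young adults from the normal-looking strains on 5% agarose pads with 0.05 µm polystyrene beads. Mount the parent identically and confirm that it completes transit, as this recipe comes from another species.

3. Film one of the first three ovulations at one frame per second, until exit or for up to 30 minutes. This shows directly whether an embryo that enters also leaves.

4. Before scaling up, divide age-matched animals from the same plates between a count and five to ten movies for each of a few strains. Include C. elegans on empty vector and gpb-2 RNAi, to check that your setup reveals a defect that counting misses.

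5. Divide failed transits by filmed transits, and compare each strain with its own control. If a strain counts normally but fails on film while controls succeed, try requiring two normal assays for every exclusion.

6. Report both measurements. Call a strain caught only on film "defective under immobilization", because that is the condition in which it failed.

Enter a gene as having no detected role only when its count and movies both match the parent. Put every unfilmed strain with a normal count in a third column, headed "unresolved".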